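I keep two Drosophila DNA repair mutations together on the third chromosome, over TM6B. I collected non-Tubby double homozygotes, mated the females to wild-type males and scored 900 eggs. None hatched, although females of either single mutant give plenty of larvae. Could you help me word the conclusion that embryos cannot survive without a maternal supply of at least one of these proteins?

A parent's balancer can affect viability measurements in homozygotes that no longer carry it. In C. elegans, mus-81; him-6 appears completely lethal from nT1 stocks, yet roughly a sixth of eggs hatch from hT2 stocks. Whether TM6B does anything similar needs testing, and more eggs won't help, because your females share one stock history. Rebuild the genotype over another balancer, or genotype offspring of unbalanced heterozygotes, and recount. Meanwhile, write that no eggs hatched from TM6B-derived females and that the balancer may contribute. If the routes disagree, report both.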